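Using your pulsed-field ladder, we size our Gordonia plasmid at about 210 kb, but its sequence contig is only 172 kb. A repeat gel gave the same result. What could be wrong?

My best bet is that the contig is missing sequence, provided the band you measured is linear DNA. A 38 kb gap is more than I'd expect from a well-resolved gel, although repeating the run would reproduce any systematic sizing error.

1. The assembly may be incomplete. Repeated insertion sequences or duplicated catabolic genes can collapse into one copy or split off as separate contigs. Map the reads back, looking for a stretch at roughly double depth, and inspect the assembly graph for connected contigs of similar coverage. If the plasmid is linear, as some actinomycete plasmids are, long terminal inverted repeats may have been assembled only once, giving double depth at one end.

2. The plasmid may be running as an uncut circle, which can't be sized against a linear ladder. Run slices with and without S1, at two different pulse settings. A linear molecule keeps the same apparent size, whereas a circle usually shifts relative to the markers or stays in the untreated well. Some circles band at the same position in both lanes, so confirm with an enzyme that cuts once, well away from the contig ends. A circle gives one full-length fragment and a linear plasmid two shorter ones. If it's circular, use the size after linearisation.

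3. The gel reading may be off. Overloaded plugs run slowly, so try a half or quarter slice. With a lambda ladder the rungs are 48.5 kb apart, and missing count by one would explain most of your gap, so check against a second marker such as XbaI-digested Salmonella Braenderup H9812. A 1% gel in 0.5× TBE at 6 V/cm and 14 °C, with 5 to 20 second pulses for about 20 hours, should resolve this range.

4. The band and contig may be different plasmids, or the sequenced culture may have suffered a deletion. Use the same stock for both, and probe with a unique part of the contig if there is any doubt. Blot both lanes, including the wells, since a circle can stay in the untreated well and then hide under a similarly sized linear plasmid after S1.

Check read depth first, since that costs nothing. Then digest the excised band with an enzyme predicted to cut the contig a few times. Fragments totalling 172 kb point to a sizing error, while an extra or enlarged fragment locates the missing DNA. A total near twice the band size suggests two comigrating plasmids. If sequence is missing, long reads from total genomic DNA are the best way to recover it.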